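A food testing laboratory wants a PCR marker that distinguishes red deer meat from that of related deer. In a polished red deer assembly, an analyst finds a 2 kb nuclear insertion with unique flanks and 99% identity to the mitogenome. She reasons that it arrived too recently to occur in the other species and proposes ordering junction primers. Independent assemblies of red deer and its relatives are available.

**1. What does the marker's predicted specificity rest on?**

It rests on an age read from one assembly. Plentiful mitochondrial reads can apparently replace an insertion's bases during assembly or polishing, even when it is correctly placed. It could be several times older than it seems and shared with the very deer the test must exclude.

**2. What should she do before ordering?**

She should retrieve the locus by its flanks from each assembly, align all copies to one mitogenome joined to itself, and compare their identities. A value several points above the others calls for resequencing with flank-anchored amplicons or rebuilding from flank-anchored raw long reads. Confirming presence in a second red deer would leave the interior untested.

**3. Which findings would justify going ahead?**

Independent red deer copies should agree near 99%, and several genomes of each relative should show the flanks joined with nothing between them. That is quite possible, since most loci are consistent and overwriting is only an inferred cause of the exceptions. Copies near 91% in both red deer and a relative would instead reveal an old insertion that is useless for this test.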